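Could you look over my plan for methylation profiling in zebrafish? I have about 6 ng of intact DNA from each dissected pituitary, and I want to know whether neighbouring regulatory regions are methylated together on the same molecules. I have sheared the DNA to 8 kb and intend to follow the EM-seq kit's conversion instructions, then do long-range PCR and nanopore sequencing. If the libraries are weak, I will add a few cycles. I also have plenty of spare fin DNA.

A library boosted with extra cycles could look well covered while consisting largely of copies of a few molecules. The kit's denaturation, 20% formamide at 85 °C, probably breaks some of your long strands. A single break between the adapters stops a strand from amplifying, however many cycles you add.

The change that matters most is to denature in about 67% formamide at 80 °C. Each percentage point of formamide lowers the melting temperature by roughly 0.6 °C, so the strands still separate with less heat.

1. Ligate adapters and carry out TET2/BGT protection as planned, with unmethylated lambda DNA spiked in.
2. Clean up on beads and elute in just 6.6 µL. If you have already eluted in more, concentrate the whole eluate.
3. Add 13.4 µL formamide, heat at 80 °C for 10 minutes, and move the tube straight to ice.
4. Add the deamination reagents to 100 µL and incubate as usual. APOBEC tolerates the resulting 13.4% formamide, so no cleanup is needed first.
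5. Purify, then amplify with a long-range polymerase that accepts uracil, such as KOD One.
6. Remove short products with 0.82–0.9 volumes of ProNex beads, and sequence.

You can expect more library and a read N50 of around 5 kb, which sets the scale over which you can link regions. Confirm that the lambda reads as unmethylated, because cytosines that escape deamination would masquerade as jointly methylated sites.

Complexity appears to improve too, but the evidence is narrow, so rehearse with your fin DNA. Give 6 ng portions each denaturation treatment and the same number of PCR cycles. Compare duplicates and CpG coverage at equal sequencing depth, since a richer library can give slightly less raw output.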